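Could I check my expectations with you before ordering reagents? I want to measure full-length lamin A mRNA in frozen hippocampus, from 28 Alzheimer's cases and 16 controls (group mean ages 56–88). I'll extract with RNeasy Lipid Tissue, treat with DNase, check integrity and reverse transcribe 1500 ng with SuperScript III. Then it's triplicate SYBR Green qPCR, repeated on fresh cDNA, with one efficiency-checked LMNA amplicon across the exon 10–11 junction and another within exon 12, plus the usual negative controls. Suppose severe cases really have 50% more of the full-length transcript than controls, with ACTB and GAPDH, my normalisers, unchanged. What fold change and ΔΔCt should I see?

SYBR Green reports whatever the primers amplify, so the first thing is which LMNA transcripts carry your targets. Lamin C ends in exon 10, so both assays exclude it. Progerin lacks only the last 150 bases of exon 11, keeping the 10–11 junction and exon 12, so I'd expect both to count it.

Could that shift your result, given these donors' ages? Without a progeria mutation, that splice site is used rarely, and progerin is roughly a percent or less of the lamin A message. Starting at 1% and staying constant, it would turn 1.50-fold into about 1.495. Even tripling in cases would give only about 1.515. That's around 0.01 cycle, well below your replicate scatter, so I wouldn't redesign anything.

With stable normalisers and efficiencies near 100%, you should see about 1.5-fold with both amplicons. Taking severe cases minus controls, ΔΔCt is −log₂(1.5), or about −0.58, meaning that LMNA crosses threshold a little over half a cycle earlier after normalisation. Go ahead and order.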